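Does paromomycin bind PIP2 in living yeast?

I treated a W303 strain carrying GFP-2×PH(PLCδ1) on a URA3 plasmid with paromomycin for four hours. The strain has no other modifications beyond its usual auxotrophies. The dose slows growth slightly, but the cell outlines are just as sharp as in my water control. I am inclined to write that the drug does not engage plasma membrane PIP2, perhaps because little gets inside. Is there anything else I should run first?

Your cells have a full supply of PIP2 and a tandem probe that grips it tightly. That combination can keep its outline even when a drug is disrupting PIP2 signaling, probably because the probe shields the lipid. Reduce the supply before blaming uptake.

1. Introduce galactose-inducible p110α, the mammalian PI3K subunit that turns PIP2 into PIP3. Its strength matters most. Take the myristoylated form for microscopy, the otherwise harmless soluble form for growth, and kinase-dead controls. Skip p110α-CAAX, which depletes too much to reveal a further effect. Keep kanMX out, since it confers aminoglycoside cross-resistance.

2. Give raffinose cultures 2% galactose for five hours, with and without paromomycin. Tune induction until the active enzyme by itself leaves intermediate labeling.

3. Determine the percentage of outlined cells in all four groups. Count more than 100 per group in three or more experiments, using a pilot in the active strain to settle the numbers.

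4. Compute D = untreated percentage − treated percentage for each strain. Sequestration predicts D(active) > D(dead). Tally peripheral puncta separately, as these may reflect general membrane reorganization.

5. Plate serial dilutions of probe-free strains on glucose and galactose with a tolerated dose. Look for extra inhibition with soluble p110α relative to kinase-dead, and with overexpressed PLC1 relative to vector. Calcofluor white should show no such pattern, which argues against wall stress. Compare strains on the same sugar, since galactose itself makes neomycin more toxic and might affect your drug too.

6. For indirect support, see whether paromomycin blunts the Ypk1 T662 phosphorylation induced by 2 µM myriocin over two hours.

The precedent is limited to neomycin, so include it at 5 mg/mL for imaging and 2–5 mg/mL in plates. Even if everything agrees, claim only reduced PIP2 availability until you have measured total PIP2.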